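A norfloxacin disc is meant to tell a hospital whether levofloxacin will work against a staphylococcus. One cutoff for the clear zone serves the whole genus. Resistant *Staphylococcus pettenkoferi* can pass, probably because its zones are normally so wide that even shrunken ones qualify.

Microscopists likewise expect two-photon bleaching to rise with the cube of laser power. For unknown reasons, the DNA stain DAPI, in fixed specimens near 590 nm, rises no faster than the square, so the rule exaggerates the damage. Both numbers mislead outside the group that supplied them.

**Exercise.**

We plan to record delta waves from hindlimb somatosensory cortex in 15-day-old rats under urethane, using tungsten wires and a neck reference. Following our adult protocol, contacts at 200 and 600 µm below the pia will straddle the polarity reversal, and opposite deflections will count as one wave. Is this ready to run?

**Solution.** The spacing was established in one group and is being applied to another, so it predicts that the newcomers resemble the originals. The adult reversal, near 400 µm, is our cutoff, and the pups are our unusual species. Both contacts will be positive, and real waves will go uncounted.

The plan needs changing. Pups already have adult-like layer thicknesses, but their middle-layer synaptic currents are immature. Their waves reverse gradually at about 750–900 µm, in layers IV–V, and are most negative in layer VI instead of V. Shrinking the adult depths would make matters worse. Start with contacts near 200 and 1,500–1,600 µm, and confirm opposite signs with a cortex-spanning probe in several pups before fixing the geometry.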